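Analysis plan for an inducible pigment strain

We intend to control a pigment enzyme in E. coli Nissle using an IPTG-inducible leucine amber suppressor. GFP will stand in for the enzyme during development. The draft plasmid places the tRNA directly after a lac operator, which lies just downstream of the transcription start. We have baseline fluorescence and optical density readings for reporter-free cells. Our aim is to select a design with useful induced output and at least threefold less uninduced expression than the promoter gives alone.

The draft needs one change before any ranking is meaningful. Its operator will be transcribed as a 5′ extension, which can inactivate the suppressor despite the host's RNase P. A dead switch could then be mistaken for a tight one.

Construction. We will leave the operator where repression requires it and follow it with a self-cleaving hammerhead ribozyme, which tolerates upstream RNA. The ribozyme's 5′ arm will complement the tRNA's first several bases. The mature tRNA will follow without a spacer or scar, so that cleavage falls immediately before its first nucleotide. A processable 3′ trailer and terminator will complete the unit.

Validation. We will measure fluorescence per optical density with and without the ribozyme, each with and without IPTG. A constitutive suppressor will verify the reporter, and a catalytically dead ribozyme will show whether rescue requires cutting. These checks matter because support for the design is limited and the reason host processing can fail is unknown. A native tRNA leader is untested, so we will not depend on one.

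Tightening. Regulating the tRNA alone may give only weak switching. Once suppression works, we will put GFP under the same repressor and replace one, two, three or ten leucine codons with amber stops, keeping a stop-free control.

Our host has release factor 1, so a few ambers may lower leak severalfold at the cost of about half the signal, while ten may sacrifice most of it. These expectations come from lactate regulation and may not transfer. Fallbacks are one opal stop with a matching suppressor, for much lower leak at roughly a third of the output, or a host lacking release factor 1, where many ambers preserve output but reduce leak only modestly.

Selection. We will calculate two ratios.

Leak reduction = uninduced control / uninduced variant.

Retention = induced variant / induced control.

We will choose the fewest stops giving threefold leak reduction and report their retention. Variants indistinguishable from reporter-free cells when uninduced will need a more sensitive assay.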